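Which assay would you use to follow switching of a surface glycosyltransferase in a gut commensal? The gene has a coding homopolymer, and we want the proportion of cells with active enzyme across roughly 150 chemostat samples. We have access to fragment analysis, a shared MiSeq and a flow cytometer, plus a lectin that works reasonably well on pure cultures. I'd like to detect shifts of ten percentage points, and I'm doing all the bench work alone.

I'd use fragment analysis across the homopolymer, with lectin staining on a subset to confirm which alleles mean active enzyme. It takes one PCR per sample, runs from frozen pellets, and should resolve ten-point shifts once you correct for stutter.

1. Freeze duplicate 1 ml pellets at each time point and extract in 96-well format.

2. Design a 120 to 200 bp amplicon with one FAM-labelled primer, checking specificity if the chemostat holds a community. Use a proofreading polymerase, 1 to 10 ng of DNA and about 25 cycles to limit slippage.

3. Sequence lectin-confirmed ON and OFF clones and mix their DNA at 0, 10, 25, 50, 75, 90 and 100% ON. Run these in triplicate before starting the samples. Colonies can already contain switched cells, so use sequence-verified synthetic templates if the endpoints look mixed.

4. Correct peak areas using the stutter pattern of each allele, then divide the signal from lengths known to be active by the total. Another in-frame length adds or removes an amino acid and may or may not work, so if one appears, stain a few clones carrying it and report the proportion with and without it until then. Aim for replicates within about three points, and dilute anything that saturates the detector.

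5. Run the samples in duplicate, which is about four plates, with a 50:50 standard and a blank on each. Keeping each vessel's time course on one plate stops batch effects from resembling switching.

6. Stain 15 to 20 samples with the lectin, fresh or using a fixation you have tested, alongside ON and OFF controls. Expect some lag, because glycan persists after a cell switches off.

Amplicon MiSeq is better if you need several loci or must separate strains with the same amplicon size, but it also suffers from PCR slippage. Flow becomes the first choice if surface display is your real question and the lectin cleanly resolves known mixtures in chemostat material. It is also my fallback if stutter swamps the standards, which becomes more likely beyond about 10 to 12 bases.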